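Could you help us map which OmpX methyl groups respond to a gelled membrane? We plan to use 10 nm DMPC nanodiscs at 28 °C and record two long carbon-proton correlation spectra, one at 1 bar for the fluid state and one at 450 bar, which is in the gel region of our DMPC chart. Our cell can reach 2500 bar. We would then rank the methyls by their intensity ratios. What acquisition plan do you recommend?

Those ratios reflect gelation only when the lipids actually gel between the two spectra, which weakens the lipid-facing methyl peaks. OmpX pushes that transition about 600 bar higher, to roughly 800 bar at your temperature, so at 450 bar your discs would still be mostly fluid.

Before the long acquisitions, step the OmpX sample upward by 100 bar at a time, resting 15 minutes before each proton spectrum. Find the inflection in the sigmoidal fall of the acyl-chain signal. Record your gel spectrum where that fall has leveled off, and calculate the ratios against 1 bar.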